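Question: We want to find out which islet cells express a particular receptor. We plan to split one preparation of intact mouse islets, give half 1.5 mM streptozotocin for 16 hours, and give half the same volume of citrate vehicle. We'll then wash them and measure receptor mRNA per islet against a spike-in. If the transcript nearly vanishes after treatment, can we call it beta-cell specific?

Best answer: The acidic citrate is the usual worry, but both halves receive it equally.

What concerns me is using a destructive treatment to establish where something comes from. At high exposure, injury can exceed the intended effect while producing just the result you hoped for. Neuroscientists face this when a vector kills a pathway and its protein turns up downstream. That looks like protein transfer, but may be vector escaping from dying terminals.

In your islets, a transcript confined to alpha or delta cells would vanish too if those cells died, and you would assign it to the wrong population.

So you can't. Streptozotocin's uptake through GLUT2 doesn't guarantee selectivity. Over 16 hours, 1 mM selectively depletes beta cells, but 1.5 mM kills nearly all islet cells. Titrate 0.5, 1.0 and 1.5 mM against vehicle, and run flow cytometry with a beta-cell marker and viability dye, including shed cells. Choose a dose at which living beta cells fall and non-beta survival holds, then ask whether your transcript declines in step with the beta cells.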